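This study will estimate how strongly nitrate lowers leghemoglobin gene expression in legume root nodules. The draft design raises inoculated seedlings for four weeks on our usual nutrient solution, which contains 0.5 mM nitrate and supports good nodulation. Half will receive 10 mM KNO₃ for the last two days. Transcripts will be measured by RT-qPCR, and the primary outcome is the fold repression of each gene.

We will amend the design so that plants grow nitrogen-free from inoculation. Although 0.5 mM nitrate permits nodulation, it can lower leghemoglobin transcripts by roughly one to two thirds, so the drafted control could understate repression. For the last two days, separate groups will receive 0, 0.5 or 10 mM KNO₃, or matching KCl. Each gene's fold repression will be its normalized expression at 0 mM divided by that under treatment. The expected size rests on short exposures in Lotus japonicus, so our 0.5 mM group will test whether it applies here.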